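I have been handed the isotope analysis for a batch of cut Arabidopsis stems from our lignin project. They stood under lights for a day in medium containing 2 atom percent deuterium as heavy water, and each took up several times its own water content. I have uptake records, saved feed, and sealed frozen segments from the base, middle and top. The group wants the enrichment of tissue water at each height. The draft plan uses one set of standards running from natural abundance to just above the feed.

My first question is whether the upper segments need their own, much lower standards. They would if we had fed labeled phenylalanine. The lignifying base appears to pull that precursor from the xylem and consume it, leaving roughly 20–30 times less free label above the first 2 cm. In that experiment, brisk uptake would tell me little about the top.

Our label is in the water itself. The base cannot selectively strip heavy water from the stream, and metabolism uses very little of the water passing through. The stems have also taken up several times what they hold. I can therefore expect enrichment of the same order as the feed at every height, and the draft calibration is appropriate.

I will proceed in the usual way.

1. I will prepare one series of water standards by weight, from natural abundance to about 2.5 atom percent deuterium, and keep them tightly capped.

2. I will recover the water from all segments by the same procedure, keeping them sealed until extraction so that evaporation and room moisture do not shift the values.

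3. I will run the standards, the saved feed and the samples together, with water from unfed stems as the background. Repeat injections will reveal carryover, and a recurring standard will reveal drift.

4. I will calculate the fraction of tissue water derived from the feed as (sample − background)/(feed − background), with every term in atom percent.

5. I will confirm that all readings fall within the curve, then report the mean and spread at each height.

Some tissue may fall short of the feed value because it exchanges slowly or trades water with the air. The planned range already covers that possibility, so I will make up the single series and analyze all three heights with it.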